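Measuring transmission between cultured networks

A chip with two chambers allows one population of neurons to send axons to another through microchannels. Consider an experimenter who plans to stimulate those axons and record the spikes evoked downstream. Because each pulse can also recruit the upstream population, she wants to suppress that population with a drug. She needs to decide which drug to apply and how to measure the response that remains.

A normal spontaneous firing rate does not guarantee an intact evoked response. Upstream tetrodotoxin spares the downstream rate but eliminates most responses to channel stimulation, probably by blocking the stimulated axons. Glutamate antagonists leave axons excitable, abolishing upstream responses while preserving downstream ones. Both effects are known in dense embryonic mouse hippocampal cultures, though different ages and scoring prevent a strict comparison. By default, apply 50 µM CPP plus CNQX upstream, keep the downstream fluid 2 mm higher, and compare spike counts 10–300 ms after each pulse with those following a sham exchange.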